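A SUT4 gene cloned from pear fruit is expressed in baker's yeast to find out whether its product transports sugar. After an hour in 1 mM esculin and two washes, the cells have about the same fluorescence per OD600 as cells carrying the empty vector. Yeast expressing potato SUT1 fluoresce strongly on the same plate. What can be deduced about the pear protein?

Most people would subtract the vector reading and interpret zero as no function. To see why that fails, write the normalized reading at esculin concentration S as background plus transport:

F = B(S) + k × Vmax × S/(Km + S).

Here k combines incubation time and detector response. Transport is visible only when the second term exceeds the scatter in B.

At S = 1 mM, a carrier with a Km of 1 mM reaches 50% of Vmax. One with an illustrative Km of 8 mM reaches 11%, which can vanish into the scatter if Vmax is small. Setting S to 8 mM restores 50%, a 4.5-fold gain.

It follows that the pear strain should be retested at 8 mM, starting at pH 5. Because B depends on S, the vector needs identical treatment. Because sucrose competes for the carrier, adding 20 mM should partly suppress real uptake, while glucose or sorbitol should do little.

The true esculin Km is unknown, and laboratories differ in their success, so check separation across 1, 2, 4 and 8 mM. A flat series calls for radiolabelled sucrose.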